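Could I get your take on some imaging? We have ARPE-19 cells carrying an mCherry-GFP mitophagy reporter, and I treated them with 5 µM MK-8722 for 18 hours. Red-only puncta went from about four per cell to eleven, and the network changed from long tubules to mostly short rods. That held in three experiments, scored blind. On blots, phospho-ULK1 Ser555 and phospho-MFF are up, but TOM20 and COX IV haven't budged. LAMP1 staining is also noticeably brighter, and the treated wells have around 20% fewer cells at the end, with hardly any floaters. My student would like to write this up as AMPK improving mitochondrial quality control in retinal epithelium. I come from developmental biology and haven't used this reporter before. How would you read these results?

Your results suggest increased mitophagy and fission, but don't yet show better quality control. Red-only puncta mark mitochondria in lysosomes, where acid quenches GFP. Eleven puncta represent little of the network, so unchanged TOM20 and COX IV are unsurprising.

1. Check flux, since brighter LAMP1 could mean more lysosomes or slower clearance. Add 100 nM bafilomycin for the last four hours and compare accumulation of mitochondria inside LAMP1 vesicles, as GFP will recover. Greater accumulation with MK-8722 supports increased delivery.
2. At 5 µM, MK-8722 may itself impair mitochondria, provoking fission and mitophagy. The threshold in ARPE-19 is uncertain, so check respiration during treatment, and repeat at the lowest dose giving strong phospho-ACC with AMPK phospho-Thr172 near baseline, probably around 1 µM.
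3. Test AMPK dependence with α1/α2 siRNA, though this blocks both direct and stress-driven activation.
4. Check EdU incorporation, because fewer cells without floaters probably reflects slower proliferation.
5. To claim improvement, measure respiration or stress resistance after washout.

For now, your student can write that 5 µM MK-8722 increases mitolysosome abundance and fragments the network in ARPE-19 cells.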